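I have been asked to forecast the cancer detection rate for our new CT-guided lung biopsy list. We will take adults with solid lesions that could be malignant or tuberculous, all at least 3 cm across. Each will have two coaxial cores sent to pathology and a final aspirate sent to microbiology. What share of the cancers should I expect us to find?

People will ask about hitting tiny targets, but these lesions are not tiny.

What catches my eye is that one sample carries the whole cancer question, although we collect two. A less sensitive sample still adds detections if it succeeds where the other fails. Here, cores sometimes fail or read as benign while the aspirate contains tumor, for reasons that aren't established. As planned, I would expect to find nearly nine cancers in ten, with some of the rest falsely reassured. Examining both specimens could roughly halve the misses, though that estimate rests on one center's retrospective experience.

I'll therefore propose a cell block for everyone. We will aspirate with a 10 mL syringe directly on the introducer just before withdrawal, set aside sterile portions for culture and tuberculosis PCR, and fix the rest in formalin. Malignancy in either specimen will count, and a suspicious lesion will still be pursued if both are negative.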